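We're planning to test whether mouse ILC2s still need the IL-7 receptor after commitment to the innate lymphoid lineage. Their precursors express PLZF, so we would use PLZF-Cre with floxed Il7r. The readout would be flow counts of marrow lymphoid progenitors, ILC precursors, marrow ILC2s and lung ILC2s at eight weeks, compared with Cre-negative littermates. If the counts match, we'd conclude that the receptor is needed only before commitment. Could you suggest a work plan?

Start by finding where along that sequence CD127, the Il7r product, is actually lost. Matching counts could also arise if cells carried the receptor through the step that needs it. In thymic iNKT cells, PLZF-Cre deletes another cytokine receptor gene, Il2rb, late and incompletely. Some protein remains and the populations are normal, although germline deletion depletes them sharply. That pattern isn't established for your cross, so a small pilot should come first.

1. Build gates that do not depend on CD127. Standard ILC gating uses it and would discard the very cells that have lost it. Use lineage exclusion with markers such as Flt3, α4β7, PD-1, CD90, ST2 and GATA3, and confirm in controls that the gates capture the expected populations.
2. Stain CD127 in all four populations from a few conditional mice and littermates on the same day. Include a background control for each tissue, and digest all lungs identically.
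3. For each population with a clear control signal, use fluorescence intensities to calculate (conditional − background) / (control of the same population − background). Give the precursors particular attention, because absence from lung cells says little about when the receptor went.
4. Record the fraction of cells still above background. If the allele has a deletion reporter, follow it through the populations and calculate the ratio separately for deleted and undeleted cells.
5. Include Cre-only mice when you count. A clear deficit against them and the littermates would implicate Il7r even if deletion were partial.

If nearly all committed precursors have lost CD127, go ahead with the full cohort and interpret subsequent steps as a knockout. If receptor persists and counts are normal, withhold the claim that it is needed only before commitment. Try mixed Il7r-null and congenically marked wild-type marrow chimeras next, following the donor ratio at each step.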